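When can a convenient signal stand in for a finished process? In human B cells, the cytokine IL-13 triggers phosphorylation of a signalling protein within minutes. Some donors express much of a shortened receptor that permits this event but suppresses later responses, so the early reading overrates their cells.

In ageing fruit fly mutants, a membrane stain can show long nerve branches on the flight muscles even as the terminals lose their synaptic proteins. A working connection requires more than a branch. In both cases, the measurement covers only part of what success demands, and so flatters the result.

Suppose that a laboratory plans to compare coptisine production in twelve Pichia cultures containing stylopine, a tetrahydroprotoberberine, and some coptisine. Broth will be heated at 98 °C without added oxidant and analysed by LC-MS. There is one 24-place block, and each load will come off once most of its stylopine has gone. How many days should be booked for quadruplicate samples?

The booking depends on the endpoint. Stylopine loss, like phosphorylation or a visible branch, establishes only a prerequisite, since coptisine requires the full removal of four electrons. Loads would probably come off unfinished, and the shortfall would be blamed on decomposition.

There is a useful difference, however. Waiting will not mend a failing synapse, but it can finish an oxidation. With the related canadine and tetrahydropalmatine in yeast broth, product can rise about fourfold between 4 and 36 hours, probably from partly oxidized intermediates. Whether stylopine behaves likewise, and whether coptisine tolerates the heat, must be checked.

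Book a two-day pilot first, taking replicate capped aliquots with equal headspace at 0, 4, 12, 24, 36 and 48 hours. Choose the time at which coptisine stops rising, extending the pilot if necessary. If that is 36 hours, the two loads need three further days. Keep an unheated portion of every culture, and subtract its coptisine before calculating molar yield on starting stylopine.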